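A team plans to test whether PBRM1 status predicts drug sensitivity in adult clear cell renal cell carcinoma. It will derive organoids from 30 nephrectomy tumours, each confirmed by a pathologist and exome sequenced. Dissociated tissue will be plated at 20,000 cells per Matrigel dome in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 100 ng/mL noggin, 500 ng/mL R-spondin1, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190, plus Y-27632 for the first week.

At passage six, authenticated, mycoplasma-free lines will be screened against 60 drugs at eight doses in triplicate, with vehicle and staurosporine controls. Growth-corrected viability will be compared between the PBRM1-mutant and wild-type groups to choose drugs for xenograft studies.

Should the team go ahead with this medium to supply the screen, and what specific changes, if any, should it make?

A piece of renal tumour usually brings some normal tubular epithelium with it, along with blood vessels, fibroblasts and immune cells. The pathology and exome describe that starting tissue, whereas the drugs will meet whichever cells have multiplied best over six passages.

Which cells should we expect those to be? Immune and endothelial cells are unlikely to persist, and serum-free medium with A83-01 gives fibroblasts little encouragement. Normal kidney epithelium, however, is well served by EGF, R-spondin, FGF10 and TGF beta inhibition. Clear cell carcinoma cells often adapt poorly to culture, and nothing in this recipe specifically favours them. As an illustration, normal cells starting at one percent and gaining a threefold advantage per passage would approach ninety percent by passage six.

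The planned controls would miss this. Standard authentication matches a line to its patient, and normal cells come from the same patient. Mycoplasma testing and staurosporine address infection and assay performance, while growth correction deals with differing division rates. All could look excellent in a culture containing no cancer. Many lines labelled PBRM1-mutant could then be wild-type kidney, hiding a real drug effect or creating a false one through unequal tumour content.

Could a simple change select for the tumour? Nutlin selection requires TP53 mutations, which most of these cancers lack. But selection needs only an ingredient that normal cells depend on more than tumour cells do, and we can find one without knowing a mutation that explains it. R-spondin1 and A83-01 deserve suspicion because they sustain the renewal of normal epithelium, help that a carcinoma may no longer need. Dropping EGF on the strength of VHL loss would be a guess that could cost the tumour lines themselves.

The team should therefore hold back this recipe and run a withdrawal test on its first few specimens. Each nephrectomy can also supply adjacent normal kidney, so both tissues can be plated in parallel, in complete medium and with each factor left out in turn. Organoid counts relative to complete medium will show what the tumours can spare and which of those omissions handicap normal cells.

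The screening lines should then be derived without those factors from the first plating, keeping whatever the tumours require. Separate cultures may not predict competition in a mixed one, so each line should still match its parent's mutations and 3p status before dosing.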